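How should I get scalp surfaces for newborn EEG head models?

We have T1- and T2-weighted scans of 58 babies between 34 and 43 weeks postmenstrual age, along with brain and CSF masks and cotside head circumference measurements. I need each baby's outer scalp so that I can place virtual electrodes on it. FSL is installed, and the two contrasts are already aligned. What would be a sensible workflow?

Best answer: Work from the T1 alone. Giving FSL Betsurf both contrasts looks harmless, but in newborns it can nearly double the mean scalp error and more than double the 95th percentile. Expect a disadvantage throughout your age range, possibly because the scalp edge is fainter on T2.

1. Drop scans whose scalp is cropped or distorted by motion or swelling.
2. Find the T1 threshold maximising w0 × w1 × (m0 − m1)², where w is the voxel fraction and m the mean intensity on each side.
3. Fill the mask in all three planes and keep a boundary one voxel thick.
4. Run T1-only Betsurf for comparison. Its average accuracy should be similar, but its worst misses can exceed a centimetre, well beyond those of thresholding.
5. Trace about three babies at each of four ages and measure nearest-boundary distances in both directions. Where means are similar, choose by the 95th percentile and maximum.
6. Compare model circumferences with your tape values, watching for an offset.

The evidence is limited, so let your tracings decide, and admit T2 only if it clearly helps.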